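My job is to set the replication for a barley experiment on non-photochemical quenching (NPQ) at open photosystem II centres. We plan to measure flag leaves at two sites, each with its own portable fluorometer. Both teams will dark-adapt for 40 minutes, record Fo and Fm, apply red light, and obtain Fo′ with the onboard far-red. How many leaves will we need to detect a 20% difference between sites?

A power calculation deals with scatter, but I see something here that would repeat identically on every leaf. Each result compares two similar signals, and a second light source inside the meter runs during just one. If it disturbs the meter, averaging will only make me more confident of a biased value.

Built-in far-red is known to raise the measuring-light intensity in some fluorometers, making Fo′ too high and open-centre NPQ too low. I don't know whether either of ours does this, or whether they do it equally. With Fo′ close to Fo, a 2% effect in one unit could produce the whole difference we're seeking, and I'd attribute it to the site.

Sample size therefore has to wait for calibration and a pilot. Each team will read an inert fluorescent standard at the field settings, calculate g as the signal with far-red divided by the signal without, and test a non-fluorescent blank for offsets. They'll divide their far-red readings by their own g, then remove the photosystem I contribution from all readings.

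Pilot leaves will also get a saturating pulse every half minute during five minutes of recovery, giving closely paired F′ and Fm′ values. With centres reopened, each leaf's slope of Fm/F′ − 1 against Fm/Fm′ − 1 should match its directly measured open-to-closed NPQ ratio. Once that holds at both sites, I'll calculate the number of leaves from the variance of the corrected values.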